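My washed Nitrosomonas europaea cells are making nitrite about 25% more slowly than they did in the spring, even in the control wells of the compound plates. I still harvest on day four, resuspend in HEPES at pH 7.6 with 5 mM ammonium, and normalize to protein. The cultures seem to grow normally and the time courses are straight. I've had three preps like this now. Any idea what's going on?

My best bet is that day four now catches the cultures at a different stage. A slightly different inoculum or medium batch can bring ammonium exhaustion or acidification forward, leaving cells with less activity per milligram despite normal-looking growth. Compare harvest nitrite and pH with your spring records, and try harvesting on days three and four. If the earlier cells recover, harvest at a fixed nitrite concentration from now on.

Next is the buffer. The substrate is free ammonia, so a drop of a few tenths from pH 7.6 could explain this. Check the complete mix at assay temperature with a freshly calibrated meter, and remake it if it's off.

Third is calibration, since protein reading high or nitrite reading low gives exactly this pattern. Compare fresh BSA and nitrite standards with your current ones, and remeasure a spring protein sample if you kept one.

The plates could also contribute through solvent in the controls or a volatile inhibitor from neighbouring wells. If your controls contain DMSO and the spring assays had less or none, check that first. Even 0.1% can lower the rate at saturating ammonium by roughly a tenth to a third without affecting growth, though it may not in your hands. To sort these out in an afternoon, split one prep between old and fresh buffer on a compound-free plate, with and without solvent, beside your usual plate.

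If nothing restores the rate, restart from a frozen stock and check the current culture for heterotrophs, which add protein. Your inhibition results are probably still usable relative to their own plate controls, but take uninhibited rates from solvent-free wells.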